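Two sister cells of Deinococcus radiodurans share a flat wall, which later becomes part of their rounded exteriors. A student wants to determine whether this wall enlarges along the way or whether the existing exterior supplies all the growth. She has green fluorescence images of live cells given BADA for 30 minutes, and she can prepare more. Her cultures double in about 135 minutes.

Fluorescence requires probe incorporation as well as synthesis. Under these conditions, BADA marks peripheral wall while growing septa remain essentially unlabeled, for unknown reasons. Intensity therefore cannot rank their growth.

It can identify their origins, though. Include 15 µM Nile Red during the pulse's last 15 minutes, wash, and image immediately. Each cell should have green wall of length G₀ and a red-only septum of length R₀. Verify this in separate channels, because the evidence for the pattern is limited.

One doubling later, that cell has become a pair with the old septum exposed. If BADA stays where it was incorporated, the pair's exterior consists of peripheral-derived length G₁ and septum-derived length R₁. The new internal septum belongs to neither.

Fit ellipses to the membrane outlines. Since x = a cos t and y = b sin t, arc length is ∫√(a²sin²t + b²cos²t) dt. Subtracting unlabeled arcs from the perimeter gives the green length.

Thus G₁ − G₀ measures peripheral expansion, and R₁ − R₀ measures septum-derived expansion. Sample 40–50 newly separated, symmetric pairs per time across independent cultures, and compare each length by a Mann–Whitney test.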